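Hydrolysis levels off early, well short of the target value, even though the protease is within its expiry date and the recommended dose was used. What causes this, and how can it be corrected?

The commonest correctable cause is pH drift. At neutral or alkaline pH, hydrolysis releases protons and can push the mixture out of the enzyme's working range. Measure pH at reaction temperature and hold it by adding 0.5 to 1 M NaOH.

Next, the enzyme may have run out of bonds it can reach or cleave. A single endoprotease often plateaus at around 10 to 25% degree of hydrolysis, and lower if its specificity is narrow. Preheat native protein at 85 to 90 °C for 10 minutes, which also weakens many inhibitors, or follow with an exopeptidase blend such as Flavourzyme.

Activity may also be lost through storage, heat or autolysis, whatever the expiry date says. Check it on casein, confirm whether the dose refers to protein or total mass, and run 5 to 10 °C cooler or dose in stages. Finally, accumulated peptides can inhibit the enzyme, in which case reduce protein to 2 to 5%. In crude substrates such as citrated plasma, small solutes may also suppress hydrolysis, even after dilution.

To tell these apart, split a stalled digest into four. Leave one alone and restore the pH in the others, adding fresh enzyme to one and fresh substrate to another. Restarting with pH alone indicates drift. A response mainly to enzyme suggests lost activity, and one to substrate suggests exhausted sites. If nothing responds, try dilution, and check your measurement against a known digest before changing protease. If the substrate is crude, also dialyse some cold against water until conductivity stays low, remeasure protein, and digest it beside untreated material at the same concentration and dose.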